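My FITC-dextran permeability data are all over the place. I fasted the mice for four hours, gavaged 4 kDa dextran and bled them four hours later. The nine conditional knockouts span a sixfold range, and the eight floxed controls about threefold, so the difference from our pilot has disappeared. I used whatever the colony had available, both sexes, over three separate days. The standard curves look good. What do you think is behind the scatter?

Most likely it's the mixed cohort and the three separate days, since even your controls vary threefold. Good standard curves only vouch for the plate reading. Replot the values by day, sex, age and cage to see which of these fits.

- Day, sex and age effects would show as clusters. Use littermates of about 8 to 12 weeks, balance genotypes within each sex and day, and start at the same clock time.
- Dosing and timing errors give scattered outliers. Dose by weight, typically 600 mg/kg, use one operator, and stagger gavages so each bleed is on time. Fast in clean cages without bedding to limit coprophagy.
- Haemolysis distorts fluorescence, so check whether the odd samples were pink. Protect plasma from light, read duplicates, and make standards in equally diluted plasma from undosed mice.
- Variable deletion could explain the extra knockout spread, although these ranges could differ by chance. Check deletion and histology in the highest and lowest animals.

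Analyse the current data on a log scale with day and sex in the model. Size the repeat from that variance, because small pilots often overstate effects. If it stays noisy, try a one-hour bleed for a small intestinal defect, or use Ussing chambers to take gastric emptying and transit out of the measurement.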